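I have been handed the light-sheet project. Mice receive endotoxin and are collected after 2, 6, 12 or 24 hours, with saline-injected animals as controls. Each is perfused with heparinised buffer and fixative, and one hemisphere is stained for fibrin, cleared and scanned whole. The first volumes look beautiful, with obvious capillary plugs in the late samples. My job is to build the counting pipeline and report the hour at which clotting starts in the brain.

Before writing any code, I should think about what reaches the microscope. The first coagula may be drifting or barely attached, and a heparinised flush would probably carry them away. Scanning every vessel cannot recover them. My saline controls will not expose the loss either, since a rinsed brain looks clean whether or not it held loose clots. These volumes can date stable deposition, which may come well after onset.

So I need extra mice at each hour, with no heparin and no perfusion. I will decapitate them under deep anaesthesia, halve the brains promptly and immerse them in cold 4% paraformaldehyde for about 24 hours. Retained plasma contains fibrinogen, so the pipeline must count discrete aggregates confirmed by fibrin-specific or platelet staining. Unperfused saline controls with the same delay to fixation will set the threshold.

This preparation is unproven, and blood hinders light-sheet imaging, so I will pilot it on ordinary sections. An early excess seen only without flushing would suggest washout. I will report first detectable coagula and first perfusion-resistant plugs as separate times.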